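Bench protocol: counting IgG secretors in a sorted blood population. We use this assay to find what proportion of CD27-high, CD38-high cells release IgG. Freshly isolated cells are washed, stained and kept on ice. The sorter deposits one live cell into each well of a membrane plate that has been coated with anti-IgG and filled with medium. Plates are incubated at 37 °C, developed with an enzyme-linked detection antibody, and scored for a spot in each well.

Run the standard assay, with no soluble anti-IgG added to the cells. Such a blocker is needed when many secreting cells share liquid with capture surfaces, as in bulk nanovial loading, where one cell's IgG can mark another's particle even on ice. Here, each cell first meets a capture surface alone in its own well, so that route does not exist.

1. Wash and sort as usual. Each cell travels in a droplet of only a few nanoliters, which carries negligible free IgG.
2. Leave several wells without cells, because these reveal spots caused by the reagents.
3. Incubate for the lab's normal period without moving the plate, so that spots stay compact. The readout is yes or no, so saturation of a strong spot does not affect the count.
4. Wash and develop all wells together to keep their backgrounds comparable.
5. Divide the number of positive wells by the number that received a cell. Check deposition accuracy routinely, since a missed well would be scored as a non-secretor.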